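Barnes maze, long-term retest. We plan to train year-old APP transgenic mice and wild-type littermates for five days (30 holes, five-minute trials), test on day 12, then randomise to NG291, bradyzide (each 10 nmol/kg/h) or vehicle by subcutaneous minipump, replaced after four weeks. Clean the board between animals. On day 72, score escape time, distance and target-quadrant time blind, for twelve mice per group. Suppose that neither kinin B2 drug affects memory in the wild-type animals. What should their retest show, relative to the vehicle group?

I start by asking what else could change a mouse's performance if its memory is untouched. NG291 activates B2 receptors and could affect blood pressure, vascular permeability or discomfort, while bradyzide blocks them and could reduce inflammatory pain. Either might alter movement. But a 30 g mouse receives only about 0.3 nmol per hour, slowly and over weeks, and the maze asks only for a short walk. It would take appreciable slowing or reluctance to explore to shift the results, and I see little reason to expect that. Distance also provides a check, since a merely slower mouse takes longer without travelling farther.

Next I consider the pumps and handling. Two operations, anaesthesia, the vehicle and the implant's weight are shared by all groups, and the second wound has about a month to heal. Cleaning removes scent trails, and any residual odour is likewise shared. If these are four-week pumps implanted on day 12, the second reaches its nominal end around day 68, so I would check the model's actual duration before describing day 72 as testing on drug. That could matter for interpreting a drug effect, but it would not create a difference here, and fading exposure would make acute motor effects less likely still.

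Finally, sixty days without practice will probably cause some forgetting, but all groups were trained before randomisation and wait equally long.

I therefore expect both wild-type drug groups to perform about the same as the wild-type vehicle group, with similar escape times, distances and target-quadrant times within ordinary scatter. All three may be somewhat slower and less direct than on day 12, probably retaining some preference for the target quadrant. Walking speed from the same recordings should confirm that movement is comparable.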